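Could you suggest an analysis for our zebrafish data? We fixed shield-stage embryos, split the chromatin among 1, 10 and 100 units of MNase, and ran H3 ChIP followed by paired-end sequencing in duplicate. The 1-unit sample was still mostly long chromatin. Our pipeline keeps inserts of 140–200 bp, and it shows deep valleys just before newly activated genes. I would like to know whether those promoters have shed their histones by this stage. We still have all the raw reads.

First, recover the 1-unit fragments shorter than 140 bp and plot them alone, normalized per million fragments in that size class. Even this mild treatment cuts fragile nucleosomes below your window. Simply widening the window would leave them buried under intact nucleosomes.

Next, build equivalent tracks for 10 and 100 units, each with its own short-fragment denominator. A peak that fills a valley at 1 unit and subsides thereafter indicates an unstable histone-containing particle. The evidence is mostly from yeast and flies, so make sure both embryo replicates show the pattern.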